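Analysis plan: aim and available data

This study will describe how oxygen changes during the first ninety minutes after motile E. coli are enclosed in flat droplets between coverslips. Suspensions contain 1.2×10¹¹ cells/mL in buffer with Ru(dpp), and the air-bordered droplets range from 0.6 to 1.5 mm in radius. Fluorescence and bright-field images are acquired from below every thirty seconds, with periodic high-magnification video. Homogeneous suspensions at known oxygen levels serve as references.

The natural first choice would be to calibrate all pixels against references of equal density. We will not do so, because oxygen should penetrate only about 250 µm. Deeper cells are expected to become immotile and form a sediment, whose dimming of the dye would register as oxygen. Homogeneous references do not capture this effect.

The essential step will be to delineate the core from bright field separately at every time point, with immotility verified on video. That area will be withheld from conversion and reported as inferred anoxic. Images with no core will be converted throughout.

Shell intensities will be background-corrected, binned by distance from the edge and divided by the air reference to yield F. We will apply c/c_sat = (F₀/F − 1)/(F₀ − 1), taking F₀ from the anoxic reference, or use an empirical calibration if quenching is nonlinear. The dense rim band will be flagged, and totals will cover only the shell.

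Profiles that do not approach zero at the core boundary will prompt a review of the outline and calibration.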